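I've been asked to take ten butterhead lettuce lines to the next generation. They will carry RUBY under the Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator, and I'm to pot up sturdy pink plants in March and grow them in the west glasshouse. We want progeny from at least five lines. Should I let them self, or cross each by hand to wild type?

I would be trusting healthy looks to predict reproduction, and looks can stay normal while a later step fails. RUBY lettuce has just such a trap: vigorous plants with yellow pollen can set only 0–50 selfed seeds, probably through male sterility.

That problem, though, belongs to uniformly deep red plants expressing RUBY strongly from lettuce's own ubiquitin promoter. Mine will be pink plants with the weaker Arabidopsis cassette, which are known to set seed in nearly all lines. My expectation therefore rests on seed set itself, and ten lines leave ample room for an occasional failure.

Hand crossing would cost many mornings and give no homozygotes in the next generation. I'll let the plants self and collect each line's seed as it ripens.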